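Dear student,

Read hastily, a large rate constant says that plastic equilibrates quickly with a pollutant. But uptake often begins with a burst, and a single exponential forced through zero accommodates it by inflating the constant, while still tracking the points nicely.

Psychologists face something similar. Remembered dot positions drift toward certain parts of a picture, and a model allowed only four attracting points will merge and misplace those regions if there are more. In both cases, a structure chosen beforehand distorts the numbers fitted within it. Now to your project.

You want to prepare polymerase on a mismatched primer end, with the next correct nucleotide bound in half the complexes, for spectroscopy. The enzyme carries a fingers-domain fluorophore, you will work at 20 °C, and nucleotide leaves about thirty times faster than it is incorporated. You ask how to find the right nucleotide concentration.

The tempting route is to fit single-turnover rates to a hyperbola and take its midpoint, K½. That decides beforehand how many steps depend on concentration, and any step left out must surface in the remaining parameters. One binding event is your preset count, and K½ is as exposed as the plastic's rate constant. If rates keep climbing after the site fills, you will add too much nucleotide and call a mostly occupied sample half occupied.

Even with slow chemistry and a clean hyperbola, K½ can be roughly four to thirteen times the net Kd, possibly because a second, weakly bound nucleotide speeds incorporation. The evidence covers only one enzyme and mismatch, so measure your own binding. Titrate the fluorescence with a dideoxy primer, keeping DNA in excess over enzyme and starting at a few micromolar nucleotide. Because that primer may alter binding, also collect stopped-flow and quench data with the normal one. Fit everything together, and set free nucleotide to the net Kd for the primer you will use.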